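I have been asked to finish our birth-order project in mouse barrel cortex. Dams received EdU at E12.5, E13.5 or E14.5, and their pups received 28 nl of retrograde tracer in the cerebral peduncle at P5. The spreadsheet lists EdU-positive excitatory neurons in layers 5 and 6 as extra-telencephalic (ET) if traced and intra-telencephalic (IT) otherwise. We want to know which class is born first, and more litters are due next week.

What does an untraced cell tell me? An injection this small labels mainly E13.5-born neurons and almost none from E12.5. That early cohort also lacks callosal labeling, yet the spreadsheet calls nearly all of it IT. I could conclude that IT neurons come first when they mostly come later.

I need positive evidence for IT identity. Immature IT neurons broadly send axons into the corpus callosum, whereas ET neurons almost never do, so I will saturate that tract at P5, before major pruning. I will inject 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral, spreading 460 nl per site over depths of 1.05–1.35 mm at up to 9 nl per second.

At P10, in the opposite hemisphere, I will divide traced EdU-positive excitatory neurons by all EdU-positive excitatory neurons for each layer and birth date. Poor filling inflates the presumptive ET share, so I will require labeling in most upper-layer neurons. Some pups will get a second color subcortically. I will report double-negative cells separately and stain for TLE4, since their identity remains uncertain.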